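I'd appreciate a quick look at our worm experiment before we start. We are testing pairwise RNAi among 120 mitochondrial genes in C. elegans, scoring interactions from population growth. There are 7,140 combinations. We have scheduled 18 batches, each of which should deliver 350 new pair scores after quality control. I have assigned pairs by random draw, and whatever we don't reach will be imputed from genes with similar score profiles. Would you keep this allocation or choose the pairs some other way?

Keep your random allocation and run the batches as scheduled. They add up to 6,300 scores, or 88% of the map, well above the roughly 60% at which scattering becomes the preferred choice.

I would reconsider if half or more of the pairs were going to remain untested. Genes are matched through partners measured with both, and under random sampling the number of those partners drops with the square of coverage. That is probably why sparse screens can benefit from testing one random reference panel against every gene. Your genes will share about 120 × 0.88², or 93, of their 118 possible partners, so their profiles will overlap over most of their length.

When the data arrive, hide a few hundred random scores. Find neighbors and fit your regression without using those values anywhere, then correlate the predictions with them. Design comparisons have not agreed everywhere, so this is how you will learn whether the imputation works in your worms. Inspect positive interactions separately, since they tend to be harder to predict, and then fill in the remaining 840 pairs.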